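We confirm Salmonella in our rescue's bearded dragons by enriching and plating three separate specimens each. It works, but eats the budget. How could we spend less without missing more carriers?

Keep collecting three specimens per dragon on separate days, but pool them for culture. Shedding is intermittent, so the repeat sampling matters more than the separate plates, and pooling cuts culture consumables by up to two thirds.

The safest way is to pre-enrich each fresh specimen 1:10 in buffered peptone water for about 18 hours at 37°C. Refrigerate the broths for no more than 72 hours, then combine equal volumes for one selective enrichment and plating. Pooling refrigerated faeces is cheaper still, but more likely to lose a light shedder. Before switching, run both your current and pooled methods on 20 to 30 positive animals, including some positive on only one specimen.

Alternatively, culture sequentially and stop at the first positive. This loses no sensitivity and needs no validation, so it is the better choice if most of your dragons are positive first time. If 70% are, you average at most 1.6 cultures each. Either way, screen suspect colonies with TSI and urea before paying for identification, and reserve serotyping for illness or outbreaks.

Consider also whether results change what you do. Carriage is so common that three negatives cannot certify a dragon clear, so every animal needs the same hygiene precautions and adoption advice.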